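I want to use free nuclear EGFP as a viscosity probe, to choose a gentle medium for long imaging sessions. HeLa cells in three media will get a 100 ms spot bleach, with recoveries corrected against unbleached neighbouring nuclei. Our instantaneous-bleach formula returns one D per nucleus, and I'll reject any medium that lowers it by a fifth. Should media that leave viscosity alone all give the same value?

Fading during acquisition is the usual concern, but your reference nuclei take care of that. I would think harder about translating a single fitted rate straight into a physical property. That assumes that every probe molecule behaves alike. If a minority lags, and the measurement gives it extra weight, the rate also reflects how large that minority is.

Bleaching gives just such extra weight. During 100 ms, fast EGFP passes in and out of the spot, while any slow EGFP stays and is darkened more thoroughly. A medium that puts about 4% of the protein into a slow state could cross your rejection threshold with no change in the fast D. You would discard it for a viscosity increase that never occurred. Treating the bleach as instantaneous pulls the estimates down too.

So the values need not agree. Whether free fluorescent protein has a slow nuclear pool is disputed, with conflicting answers even for HeLa, and you should test it in each medium.

Replace the formula with a simulation inside the measured nuclear boundary, using the true bleach length and the wait before the first frame. Adjust the bleaching rate to match that frame, and leave out imaging losses, as your data will be corrected. Fit one component first and average the residuals across nuclei. If an early mismatch recurs, try two pools, starting near 50 and 1 µm²/s with 5% slow. Retain the second only where it removes the mismatch. Then apply your threshold to the fast D, and compare the slow fractions as a separate result.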